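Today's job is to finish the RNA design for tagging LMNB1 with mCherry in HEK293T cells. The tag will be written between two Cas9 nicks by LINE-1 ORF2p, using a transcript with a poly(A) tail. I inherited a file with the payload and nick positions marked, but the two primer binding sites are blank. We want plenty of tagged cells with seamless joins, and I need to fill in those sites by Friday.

I'll make both about 30 nt, because length affects accuracy here. ORF2p prefers poly(A) and tolerates mismatches, so first-strand synthesis apparently can begin on the tail. A 13 nt site borrowed from prime editing could leave half that junction's reads faulty while the other junction looks excellent. At 30 nt I can hope for roughly 80% clean reads with similar yield, whereas 50 nt can lower yield. Support across loci is thin, so I'll sequence each junction separately in independent experiments and calculate indel-free reads over all quality-passing reads.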